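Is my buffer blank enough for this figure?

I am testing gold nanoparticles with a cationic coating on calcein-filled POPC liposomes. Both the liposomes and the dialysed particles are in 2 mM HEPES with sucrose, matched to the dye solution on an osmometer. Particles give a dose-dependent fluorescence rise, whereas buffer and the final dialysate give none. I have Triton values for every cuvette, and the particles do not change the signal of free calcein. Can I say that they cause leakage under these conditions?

Yes, use your existing blank and report particle-induced leakage. At each dose, take the sample fluorescence F at a fixed time and work out 100 × (F − Fblank)/(FTriton − Fblank). Fblank is the particle-free reading at that time, and FTriton is the reading after lysis. Plot this percentage against the particle-to-lipid ratio.

Such a blank can mislead when the outside solution contains something like 100 mM NaCl to balance the dye. Citrate-stabilised gold can release calcein in that medium while barely releasing any in low salt. A salt-only control misses the joint effect, and the remedy is to repeat the assay with a non-ionic osmolyte.

Your measurements were already made in sucrose and very dilute buffer, so the release plainly does not require added NaCl. Another osmolyte swap is unnecessary. The dialysate control also argues against a soluble contaminant, and you have checked optical interference.

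State the coating, lipid and medium in the legend. Avoid claiming pores or any other particular mechanism, because dye release alone cannot tell you how the molecules escaped.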